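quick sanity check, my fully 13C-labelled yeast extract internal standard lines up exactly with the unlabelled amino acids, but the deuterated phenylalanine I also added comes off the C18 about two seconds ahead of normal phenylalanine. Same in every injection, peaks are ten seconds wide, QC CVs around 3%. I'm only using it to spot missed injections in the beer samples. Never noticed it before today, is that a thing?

Yes, that's a normal deuterium isotope effect, and nothing is wrong. Deuterated compounds interact slightly more weakly with C18, so they often elute a little early, usually more so the more deuteriums they carry. Carbon-13 has almost no effect on retention, which is why your yeast standard lines up exactly.

A steady two-second lead on ten-second peaks is fine for spotting missed injections, and 3% CVs are good. Just make sure the integration window covers the whole peak.

It would only matter if you quantified against it, since the two peaks could see slightly different ion suppression from the beer. The 13C phenylalanine in your yeast extract is the better standard for that, so carry on as you are.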